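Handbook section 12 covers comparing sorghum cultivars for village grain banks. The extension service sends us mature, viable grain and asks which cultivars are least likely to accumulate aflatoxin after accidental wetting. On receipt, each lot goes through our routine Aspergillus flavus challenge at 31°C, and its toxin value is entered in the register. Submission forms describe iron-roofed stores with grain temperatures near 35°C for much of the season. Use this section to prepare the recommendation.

The stores run four degrees hotter than the assay. In maize, that gap can erase a living kernel's resistance while hardly slowing toxin formation. The evidence is limited even there, so test whether sorghum behaves likewise.

1. Retest every shortlisted cultivar at 31°C and 35°C concurrently, because the register cannot show resistance in heat.
2. Match moisture, duration and regional isolate, with at least three replicates in each of two runs, so that differences reflect temperature.
3. Include resistant and susceptible checks. Require separation at 31°C, but retain hot runs where they converge, since resistance may truly have failed.
4. Include killed grain at both temperatures. Low toxin there suggests fungal suppression, while an increase only in living grain suggests weakened defences.
5. Record spores as well, and test wounded grain separately, because intact-grain toxin values may predict neither.
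6. Analyse log toxin for cultivar, temperature and their interaction. Recommend cultivars whose highest mean is lowest, since they must protect grain under both conditions. If all fail when hot, request other cultivars.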